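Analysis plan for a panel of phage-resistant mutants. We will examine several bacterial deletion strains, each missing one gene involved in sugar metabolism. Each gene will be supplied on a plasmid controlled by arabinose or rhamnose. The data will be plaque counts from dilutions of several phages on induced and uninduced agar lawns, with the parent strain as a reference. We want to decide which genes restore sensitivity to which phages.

**Primary comparison.** Each complemented mutant will be compared with the same mutant carrying empty vector, with both given inducer. Induced versus uninduced counts alone would merge the effects of gene and sugar. In *Erwinia amylovora* CFBP1430 lacking *pgm*, 0.2% arabinose on LB restores infection by phages Bue1, L1 and S2 without the gene. How far this extends to other species, genes or sugars remains open. If it applies to our panel, the simple comparison would produce false assignments.

**Plates.** For every deletion, we will prepare lawns of the empty-vector mutant, the complemented mutant and the parent, each with and without inducer. The inducer stock, dose and medium will be matched. The parent will confirm phage activity only, since a strain that is always sensitive cannot reveal rescue by sugar. Any other sugar added to the medium will also be tested on the plain mutant.

**Measurements.** Every phage will be spotted in dilution series on every lawn. We will not substitute a representative phage or a liquid assay. In the *Erwinia* mutant, arabinose restores neither infection by phage Y2 on LB nor polysaccharide secretion in liquid MM2 medium, so either would miss the effect. Titer will equal plaques ÷ (volume spotted × dilution), with dilution expressed as a fraction.

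**Decision rules.** These will apply separately to each mutant and phage.

1. If the induced empty-vector mutant remains resistant and the complemented strain becomes sensitive, we will credit the gene.
2. If the complemented strain is sensitive without inducer and the uninduced empty-vector strain is resistant, we will also credit the gene.
3. If inducer alone rescues, we will divide the induced complemented titer by the induced empty-vector titer and credit only a gain beyond counting variation.
4. If that ratio shows no gain, we will record the comparison as uninformative and try a native promoter or non-sugar inducer as our first follow-up.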